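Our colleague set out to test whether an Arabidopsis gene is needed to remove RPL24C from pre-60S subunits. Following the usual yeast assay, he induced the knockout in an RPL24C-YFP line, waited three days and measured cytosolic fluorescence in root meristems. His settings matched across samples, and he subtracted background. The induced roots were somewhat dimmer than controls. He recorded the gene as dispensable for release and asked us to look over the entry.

Repeat the experiment with YFP-NOG1-1 as the reporter before drawing any conclusion about this gene. The acquisition was careful, but a dimmer cytosol is just what RPL24C-YFP can show when Arabidopsis release fails. The fusion is abundant there from the outset, and its total can drop while more of it stays on particles. Why it drops is unknown.

NOG1-1 offers a nearly empty cytosol against which to see accumulation. By analogy with yeast, it remains on exported particles until RPL24C is removed.

He should confirm that low baseline in uninduced roots and check that 10 µg/mL leptomycin B retains the reporter in nuclei. He can keep his timing, matched settings and background subtraction, ideally identifying knockout cells by loss of a second tag on the targeted protein. A cytosolic increase beyond control root variation would suggest a block. Imaging evidence is too limited to supply a standard cutoff.

To distinguish this from other maturation defects, he should then test cytosolic 60S fractions for enrichment of RPL24C, NOG1-1 and BUD20 by mass spectrometry, normalized to total signal. Meanwhile, the entry should read "unresolved."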